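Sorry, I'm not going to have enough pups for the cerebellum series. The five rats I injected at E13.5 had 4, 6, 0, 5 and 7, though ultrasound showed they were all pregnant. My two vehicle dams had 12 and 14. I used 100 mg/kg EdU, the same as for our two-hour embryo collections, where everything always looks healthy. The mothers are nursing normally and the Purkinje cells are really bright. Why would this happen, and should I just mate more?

The EdU dose is the likeliest cause, so lower it before mating more. Your treated dams averaged 4.4 pups against 13 for vehicle. In rats, even one injection above about 25 mg/kg can reduce litter size, though the exact threshold is uncertain. EdU damages cells over subsequent divisions, so embryos look healthy at two hours but can die later.

Count uterine implantation scars, starting with the dam without pups. Many more scars than pups confirms loss after implantation, though only checking at delivery will exclude cannibalism.

Your bright signal leaves room to try 10 and 25 mg/kg, which usually label clearly with little effect on litters. Use two dams each, comparing litter size at birth and labeling at your final age. If litters remain small, use BrdU at 50 mg/kg.

Keep the existing pups for optimizing staining rather than pooling them into the series, since survivors may have lost Purkinje cells, and tell your veterinarian about the losses.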